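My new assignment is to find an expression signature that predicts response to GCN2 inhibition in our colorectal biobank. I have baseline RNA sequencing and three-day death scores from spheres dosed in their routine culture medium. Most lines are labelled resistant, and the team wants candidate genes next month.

First I must have the negatives retested, using drug and vehicle each with and without Y-27632. This routine supplement can suppress core killing, so my labels could be wrong. I will relabel from 72-hour core death over matched vehicle, checking that washout alone is harmless. Compact spheres need no imposed starvation, but apparently need functional TP53, which I will record. Persistent negatives need proof that the drug blocks starvation-induced ATF4. Glutamine restriction is only exploratory, with both death and protection reported. Findings are sparse and mixed, so our own comparison decides.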